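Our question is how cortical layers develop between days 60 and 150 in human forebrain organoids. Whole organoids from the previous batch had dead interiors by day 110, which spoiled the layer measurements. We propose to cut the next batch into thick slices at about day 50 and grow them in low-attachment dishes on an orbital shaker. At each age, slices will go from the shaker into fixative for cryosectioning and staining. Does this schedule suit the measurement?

Start from what produces the data. A layer measurement records the positions of cells at fixation, so it requires tissue that stayed healthy while those layers formed. Organoids have no circulation, and oxygen diffuses only a few hundred micrometres into dense tissue. As a sphere grows, its interior starves. A slice keeps its cells closer to the medium, so cutting before the core dies preserves more of what you want to measure.

Next, ask what early cutting could cost. Living slices that have floated for days can fail to adhere to coated glass. When the readout is outgrowth on a coverslip, that risk justifies tolerating a necrotic core and plating within 1–3 hours of sectioning. Your slices, however, pass directly from the shaker into fixative. They never have to attach while alive, so that cost disappears and the benefit remains. Your schedule is appropriate.

1. At about day 50, embed healthy organoids in 3% low-melt agarose to support them against the blade.
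2. Cut slices roughly 500 µm thick in cold, sterile buffer, which retains tissue architecture while shortening the diffusion path.
3. Free them from the agarose, keep those with well-formed cortical regions, and let them recover in the incubator.
4. Return them to the shaker in low-attachment dishes and feed them on your normal schedule.
5. Watch their thickness and recut roughly monthly if needed, since growth brings the oxygen shortage back.
6. At each chosen age, fix, cryoprotect and section them, then stain for layer markers and a marker of cell death.
7. Measure the layers perpendicular to the ventricular surface, and average slices from the same organoid, since they are not independent samples.

The cell death stain at the first collection will show whether the slices are thin enough to keep your line's interior healthy.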